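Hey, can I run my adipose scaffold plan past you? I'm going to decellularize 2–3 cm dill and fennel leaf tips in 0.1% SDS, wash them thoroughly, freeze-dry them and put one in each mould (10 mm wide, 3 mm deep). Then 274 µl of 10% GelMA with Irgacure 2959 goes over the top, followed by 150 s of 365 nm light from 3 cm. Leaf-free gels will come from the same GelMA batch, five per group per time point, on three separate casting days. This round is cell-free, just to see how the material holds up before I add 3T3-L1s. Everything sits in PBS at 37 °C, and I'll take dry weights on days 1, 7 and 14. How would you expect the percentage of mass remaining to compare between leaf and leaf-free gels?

The thing I'd look at is the cure, since Irgacure 2959 absorbs only weakly at 365 nm and you're putting an object in a 3 mm gel. Any GelMA left uncrosslinked will dissolve at 37 °C, so serious shading would show up as extra mass loss by day 1.

For that to happen, though, the leaf would have to keep light from a sizeable share of the gel. Dill and fennel tips are sprays of fine threads with open space between them, and after decellularization they're mostly pale cell wall, which becomes translucent when wet. You're pouring the GelMA over the top, so much of it gets the light before the leaf does, and scattered light will reach behind such narrow strands. Thorough washing should also leave little SDS or soluble pigment to interfere. I wouldn't expect a meaningful difference in curing.

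The mass balance points the same way. Each gel contains about 27 mg of GelMA, while a decellularized tip probably weighs roughly a milligram or less. Its cellulose will barely degrade in PBS, but at a few percent of the dry mass, it can only raise the percentage remaining by around a point. That will probably be lost in your weighing and casting variation.

So I'd expect the leaf and leaf-free gels to track each other closely at all three time points. Both should show an early drop by day 1 as the uncrosslinked fraction washes out, then a much slower decline through days 7 and 14, with most of the mass still there because you have no cells or enzymes digesting the network. Sharing the GelMA batch and repeating over three casting days makes it a fair comparison, and I'd run it as planned.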